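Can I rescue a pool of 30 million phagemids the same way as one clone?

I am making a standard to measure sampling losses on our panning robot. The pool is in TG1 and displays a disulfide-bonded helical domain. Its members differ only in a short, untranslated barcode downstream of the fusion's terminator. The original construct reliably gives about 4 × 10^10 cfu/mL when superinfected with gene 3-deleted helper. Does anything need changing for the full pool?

You can keep your normal rescue. A parent construct becomes a poor guide when a library encodes many different proteins, some of which harm the host. Titers can then drop by several logs, possibly because those variants reinfect producers through F pili. The remedy in that case is to electroporate the plasmid pool into an F-negative strain that already holds the helper.

Your barcodes are untranslated, so every member makes the same protein that you already package successfully. There are no harmful protein variants to spread, and another electroporation could only cost you barcodes.

Start with about 3 × 10^9 cells to give 100-fold coverage, and grow them with ampicillin and glucose to an OD600 near 0.5. Add helper at your usual ratio and allow an hour at 37°C. Transfer the cells to glucose-free medium with ampicillin and kanamycin, grow overnight, and titer the supernatant on TG1. At your usual yield, each milliliter contains about 1,300 copies per barcode. Sequence the packaged pool to get the baseline for your robot measurements.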